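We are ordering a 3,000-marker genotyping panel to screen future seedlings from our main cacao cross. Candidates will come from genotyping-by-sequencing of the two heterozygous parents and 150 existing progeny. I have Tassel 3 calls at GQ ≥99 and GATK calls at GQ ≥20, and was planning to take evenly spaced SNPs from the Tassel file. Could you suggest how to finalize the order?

First establish which SNPs are real. Even at GQ ≥99, false heterozygotes can fill your panel with monomorphic sites, and checking shared, segregating markers won't reveal them.

Classify every site in each file by Ho, the heterozygous share of called trees. Use AA×AA below 0.2, AA×aa above 0.8, and otherwise AA×Aa (minor allele frequency ≤0.37) or Aa×Aa. Count incompatible calls per class, especially all minor-allele calls under AA×AA. Choose the cleaner caller at matched numbers of segregating calls, then space your panel across sites with Ho around 0.4–0.6 and consistent parents.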